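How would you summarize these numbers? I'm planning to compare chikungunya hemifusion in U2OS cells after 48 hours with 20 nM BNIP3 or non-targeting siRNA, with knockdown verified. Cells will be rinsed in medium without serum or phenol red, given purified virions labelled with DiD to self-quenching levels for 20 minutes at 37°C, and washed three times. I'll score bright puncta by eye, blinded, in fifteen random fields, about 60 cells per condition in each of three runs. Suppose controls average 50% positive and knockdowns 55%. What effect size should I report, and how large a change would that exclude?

Your comparison depends on bright puncta reflecting lipid mixing. Bound or endocytosed virions remain quenched, and spontaneous DiD transfer should be slight over 20 minutes. Shared background wouldn't cancel from a ratio, but even ten points of it would only move yours from 1.10 to about 1.13. It would have to account for much of your signal to hide a large effect, which is unlikely.

Scoring cells as positive also compresses changes in event number, since one punctum counts the same as several. At 50% you are well below the ceiling, though. A rough Poisson conversion gives 0.69 versus 0.80 events per cell, a 15% rise, so just state your bound in terms of positive cells.

With about 180 cells per condition, the standard error of the difference is roughly 5.3 points. I would report an increase of 5 percentage points, with an approximate 95% interval of −5 to +15, or a ratio of 1.10 (about 0.90 to 1.34). That is no detectable change, and it argues against a rise of more than about a third, or a fall of more than a tenth, in the hemifusion-positive fraction at 20 minutes. Show the three paired differences too, since appreciable variation between runs or fields would widen those limits.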